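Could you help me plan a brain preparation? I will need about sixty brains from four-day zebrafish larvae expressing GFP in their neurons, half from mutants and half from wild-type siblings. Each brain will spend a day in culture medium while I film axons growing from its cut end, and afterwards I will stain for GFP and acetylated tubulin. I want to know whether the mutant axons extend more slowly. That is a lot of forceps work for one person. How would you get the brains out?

Dissect the brains by hand from fresh, unfixed larvae, and spread the work over several sessions.

A large batch for antibody staining is normally a reason to try something quicker. Zebrafish of three days or older, fixed in 2% trichloroacetic acid and briefly digested with collagenase, can come apart when swirled and release whole brains. But your brains have to grow axons for a day after isolation, and that route begins by killing the tissue. Your staining only comes at the end, so plan an ordinary explant experiment.

1. Stagger your crosses so that each session has four-day larvae. Take on only as many as you can dissect promptly, and include both genotypes every time.
2. Prepare sterile saline, your usual explant medium and coated glass-bottomed dishes before you start. Clean your forceps and needles.
3. Deeply anesthetize the larvae according to your approved animal protocol, rinse them, and move them one at a time into a dissecting dish of sterile saline.
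4. Steady the trunk, remove the eyes and yolk, and peel the skin from the head. Ease the brain away from the tissue beneath it.
5. Cut behind the hindbrain at the same level in every animal, and discard torn specimens.
6. Transfer each brain straight into medium, keeping it submerged, and let it attach. Alternate between genotypes so that neither waits longer.
7. Film with low illumination at a constant temperature. Divide each axon's change in length by the elapsed time, and average within each brain before comparing genotypes.
8. After the last frame, fix the explants in paraformaldehyde, then wash, permeabilize, block and stain as you usually do.

Book enough sessions to collect all sixty by hand, and set up the first crosses five days before the first session.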